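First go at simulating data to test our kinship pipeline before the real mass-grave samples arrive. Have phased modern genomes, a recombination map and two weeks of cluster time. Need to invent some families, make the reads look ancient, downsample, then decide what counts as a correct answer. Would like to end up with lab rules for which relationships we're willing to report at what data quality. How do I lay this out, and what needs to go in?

Build one scripted chain from pedigrees to scored calls, and get a single family through it before scaling up. Allow three days for that, seven for production and four for scoring and reruns.

Use Ped-sim with your map and unrelated founders from one population. Include duplicates, parent and child, full siblings, each second-degree type, first cousins and plenty of unrelated pairs, with about 200 pairs per relationship. Add some inbred families.

Generate reads with gargammel, using fragments around 50 bp and damage matching your library treatment, then run your real pipeline. Downsample to 0.01, 0.02, 0.05, 0.1, 0.5 and 1x, including unequal pairs. On a subset, add 2, 5 and 10% contamination and try mismatched allele frequencies. Mapping is the expensive part, so simulate reads only around your SNPs, or simulate pseudohaploid calls directly if time runs short.

Define success beforehand, scoring degree and exact relationship separately as correct, wrong or uncalled. Bin results by overlapping SNPs, which you can measure in real pairs. A reasonable rule is to report a category where at least 95% of those calls are right, confirmed on fresh families.

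Weight that calculation for a realistic grave: 100 people make 4,950 pairs, so a 1% false positive rate invents about 50 relationships.

First-degree pairs need one more rule, because lcMLkin can occasionally place parent and child among siblings even at good coverage. Always check windowed mismatch rates, plus IBD segments where coverage allows: parent and child share one copy throughout, while siblings switch between zero, one and two. Simulate this check too, and report only "first degree" when it is unclear.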